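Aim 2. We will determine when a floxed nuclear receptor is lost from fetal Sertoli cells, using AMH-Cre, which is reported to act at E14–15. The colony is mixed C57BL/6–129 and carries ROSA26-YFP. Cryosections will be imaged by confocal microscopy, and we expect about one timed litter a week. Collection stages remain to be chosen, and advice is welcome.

**Review:** The only guide to timing here is a quoted date. Such figures reflect which ages were examined and how quickly old product cleared, so they tend to trail the event itself. A series centred on E14–15 could miss both excision and protein loss, and make downstream changes look immediate.

AMH-Cre can activate the reporter in essentially all Sertoli cells by E12.5, with the protein gone about a day later. Other groups' results are mixed, so verify this locally. With so few litters, stain E12.5 first. If labeling is complete, collect E11.5, sexed by PCR, without presuming it negative. Add E13.5, and E14.5 if protein persists. For each embryo, score the fraction of Sertoli cells with YFP and the fraction of those lacking receptor, and report each transition as an interval between stages.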